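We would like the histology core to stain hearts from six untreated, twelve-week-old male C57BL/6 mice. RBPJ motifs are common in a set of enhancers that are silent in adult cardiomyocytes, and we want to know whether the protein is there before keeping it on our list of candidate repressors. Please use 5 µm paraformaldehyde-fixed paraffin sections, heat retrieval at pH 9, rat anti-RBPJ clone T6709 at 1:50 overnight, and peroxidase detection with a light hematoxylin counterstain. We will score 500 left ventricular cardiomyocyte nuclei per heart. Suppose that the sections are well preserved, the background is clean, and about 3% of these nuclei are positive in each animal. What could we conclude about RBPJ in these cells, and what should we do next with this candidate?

The tempting reading is that about 3% of cardiomyocytes contain RBPJ, too few to explain silencing across the population. Good preservation and agreement among six hearts make tissue damage or sampling noise unlikely explanations, and a light counterstain should hide little. However, every heart shares the same detection threshold, and a clean background says nothing about sensitivity.

That matters because RBPJ is broadly expressed and can repress without Notch signaling, potentially at modest abundance. Fixation and paraffin processing could leave that amount undetectable, or mask the epitope within chromatin complexes. Retrieval at pH 9 and concentrated antibody help, but don't guarantee detection.

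Would positive neighboring cells or a control tissue resolve this? They would show that the stain works, but they might contain more RBPJ, or present it more accessibly, and so stain well while cardiomyocytes fail. Your 3% cannot calibrate the assay either, since they could be the highest expressers or misassigned endothelial nuclei. Knockout tissue would test whether the positives are specific, but would not establish that the negatives lack protein.

You could therefore conclude only that about 3% of the scored nuclei stain above this method's threshold. Keep RBPJ on the list, and next immunoblot PCM1-sorted cardiomyocyte nuclei from unfixed ventricles, which avoids crosslinking and exposes the protein by denaturation. Use an independent, knockout-validated antibody, and check the purity of the sort so that other cells cannot account for the band.

I expect, with fairly good confidence, that you will find RBPJ in those nuclei despite the sparse staining. That would justify testing occupancy at your enhancers, although presence alone would not show repression.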